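A neuron watching moving stripes can flash less than half as brightly, relative to baseline, when you switch to a faster calcium indicator. Brief peaks slip between frames, and the signal probably accumulates less. Keep your old norms and you'll call a healthy mouse impaired. Any benchmark carries the habits of the thing it was measured on.

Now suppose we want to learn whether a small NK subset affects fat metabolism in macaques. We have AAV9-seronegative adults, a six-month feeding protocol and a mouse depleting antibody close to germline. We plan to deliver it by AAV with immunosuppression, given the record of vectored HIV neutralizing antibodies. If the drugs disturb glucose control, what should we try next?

You may want another drug. But look at whose record made us prescribe one. The HIV antibodies are our old indicator, and their unusual load of somatic mutations probably contributes to their rejection. Our antibody lacks that load. So we are probably predicting too much rejection, and spoiling a metabolic experiment to prevent it. There's no conversion factor between these antibodies, so we have to measure.

Try leaving the drugs out. Mouse variable domains alone don't condemn the antibody, and a plain chimera can hold its targets down for some 40 weeks. We know that only for one antibody in a few SIV-infected monkeys, so start small. Put the untouched domains on rhesus IgG1 with the LS substitutions for longer half-life. Use AAV9 with three miR-142 target sites, at 3 × 10^12 genome copies/kg across six intramuscular injections. Then track serum antibody, anti-drug antibodies and target cells for the full six months.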